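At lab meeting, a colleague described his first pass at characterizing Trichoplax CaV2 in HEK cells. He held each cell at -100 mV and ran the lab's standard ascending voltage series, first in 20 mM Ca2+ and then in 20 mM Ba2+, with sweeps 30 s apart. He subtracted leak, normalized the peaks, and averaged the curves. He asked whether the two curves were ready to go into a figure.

The Ba2+ curve is not ready. In that ion, Trichoplax CaV2 loses current as pulses accumulate, so his later steps are under-read and the peak is probably displaced toward negative voltages. Normalizing and averaging preserve this distortion, because every cell saw the same order. Extending the rests to 60 s would not remove it either.

He should repeat the recordings with a 50 ms hyperpolarization to -200 mV in every sweep. It goes after a short baseline at -100 mV and leads directly into the test step, initially 200 ms long, spanning -50 to +80 mV across sweeps. He can keep his 30 s rests. Both ions need the same waveform, and cells with about 100 pA in Ca2+ will limit voltage error after the switch.

Since the effect is unexplained, he should confirm it using repeated +10 mV steps with and without the hyperpolarization, checking that the seal holds. It should steady the Ba2+ peaks and leave the Ca2+ peaks alone. Any remaining decline probably has a separate cause.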